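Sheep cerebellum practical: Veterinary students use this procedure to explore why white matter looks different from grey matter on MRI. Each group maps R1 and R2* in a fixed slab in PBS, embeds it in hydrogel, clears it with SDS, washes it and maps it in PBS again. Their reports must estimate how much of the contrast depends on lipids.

1. Measure grey and white volumes throughout. Clearing can roughly triple them, diluting nonlipid contrast, and PBS won't restore them.
2. Before staining, equilibrate in 47.5% 2,2′-thiodiethanol (TDE), confirm near-original volumes and rescan. Contrast may partly return, though this is unestablished in sheep.
3. Include a vial of medium, because TDE itself alters relaxation.
4. Report 1 − C(after)/C(baseline) in both media, where C is the white-minus-grey rate. PBS alone probably overstates the lipid share, and neither figure isolates it.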